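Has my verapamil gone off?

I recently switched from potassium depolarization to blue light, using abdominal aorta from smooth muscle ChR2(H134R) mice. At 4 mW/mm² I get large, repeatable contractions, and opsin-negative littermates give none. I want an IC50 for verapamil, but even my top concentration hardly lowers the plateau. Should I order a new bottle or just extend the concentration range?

Turn down the LED before buying anything. At that brightness, expect even complete L-type block to leave most of the force, apparently because ChR2 supplies calcium through its own pore. It also passes protons and can make the cells more alkaline. Your littermates cannot reveal either problem, since both require the opsin.

To find a usable setting, measure irradiance where the ring sits and step from 0.01 to 7 mW/mm², with plenty of points below 0.2. Give each plateau about seven minutes. Repeat in 1 µM nifedipine, having checked that it nearly eliminates a KCl response. Fit both curves and calculate 1 − T(nifedipine)/T(control), where T is tension. The brightest light that still gives 0.95 is your upper limit. Work beneath it, and go above 0.1 mW/mm² only if you have shown that intracellular pH holds steady.

You may end up near 0.05 mW/mm² with roughly a third of maximal force, although this varies between lines and rigs. Run verapamil at your chosen setting on fresh rings, alongside a nifedipine control.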